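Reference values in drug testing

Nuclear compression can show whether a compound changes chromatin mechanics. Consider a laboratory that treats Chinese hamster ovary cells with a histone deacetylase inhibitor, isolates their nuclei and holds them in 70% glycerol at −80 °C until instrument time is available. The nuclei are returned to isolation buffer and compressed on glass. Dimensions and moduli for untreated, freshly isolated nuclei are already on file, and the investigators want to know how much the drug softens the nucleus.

The appropriate reference is untreated nuclei stored and thawed alongside the treated ones. Such storage can remove roughly a quarter of the width and a third of the height, and returning to the original buffer need not reverse the loss. Because smaller nuclei generally have higher apparent moduli, comparison with fresh records could conceal real softening. Calculate each modulus from individually measured width and height, then compare the storage-matched groups. The extent of shrinkage in hamster nuclei is uncertain and should be established by sizing one preparation before and after storage.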